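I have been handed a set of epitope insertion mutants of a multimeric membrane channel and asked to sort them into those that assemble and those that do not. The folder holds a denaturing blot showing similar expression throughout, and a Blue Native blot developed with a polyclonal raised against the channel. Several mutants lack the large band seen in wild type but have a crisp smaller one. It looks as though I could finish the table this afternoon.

Every missing band here rests on one antiserum. The crisp lower band does not prove that it can see a mutant's large complex, where epitopes may be disrupted or covered. For now, my entries must read "not detected."

I will run each extract on paired native blots with titrated anti-channel and anti-tag antibodies. Either one can establish some assembly by showing a specific full-size band. Since both might miss it, I will also assay conductance and cellular transport. "Impaired assembly or stability" requires only small forms with both probes, plus a matching functional change.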